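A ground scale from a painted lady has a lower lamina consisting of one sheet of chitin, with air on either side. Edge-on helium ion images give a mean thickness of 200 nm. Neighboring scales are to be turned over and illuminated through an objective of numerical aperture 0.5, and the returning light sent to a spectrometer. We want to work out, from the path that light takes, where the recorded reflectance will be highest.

Light reflects from both surfaces. For thickness d, index n and internal angle θ, the optical paths differ by 2nd·cosθ. One reflection reverses phase, so reinforcement requires λ = 2nd·cosθ/(m + ½), with m an integer. Taking n = 1.56 and m = 1 gives 416 nm at normal incidence, and averaging over the objective's cone gives about 405 nm.

This assumes an ideal sheet. Real laminae reflect as though 20–25 nm thicker than their sections, so a further term is needed:

λ(observed) ≈ λ(ideal, averaged) + Δ, where Δ is 40–80 nm.

We therefore predict roughly 445–485 nm. Troughs take the same correction.

Geometry cannot supply Δ. A 5° tilt hides 200 × (1 − cos 5°), or under 1 nm, and subtracting a metal coating reduces d, worsening the mismatch. Raising n would require an implausible 1.75.

Because Δ is unexplained and reports differ among laboratories, it must be checked locally. Average the observed-minus-calculated positions for paired spectra and sections of several thicknesses, then test that value on fresh specimens.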